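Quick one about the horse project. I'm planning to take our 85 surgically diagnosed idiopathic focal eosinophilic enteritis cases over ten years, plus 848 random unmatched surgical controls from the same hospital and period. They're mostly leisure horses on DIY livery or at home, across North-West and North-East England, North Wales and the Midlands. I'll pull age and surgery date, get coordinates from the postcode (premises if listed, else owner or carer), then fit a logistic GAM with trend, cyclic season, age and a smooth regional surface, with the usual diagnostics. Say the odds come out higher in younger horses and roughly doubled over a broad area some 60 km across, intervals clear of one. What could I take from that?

Your GAM compares where cases come from with where other surgical patients come from, allowing for age, season and trend. The controls stand in for the hospital's catchment, and the smooth pools information over neighbouring locations, so with 85 cases it mainly resolves broad patterns.

That scale matters when considering horses located by an owner's or carer's postcode. Horses at home are placed correctly, and DIY livery usually means daily visits, so most yards will be within roughly 5 to 10 km. That is small against an area 60 km across. Cases and controls are also located in the same way, so the errors would tend to soften the edges and slightly weaken the contrast. Creating a doubling would take many large displacements that differed between cases and controls, which is implausible for horses kept like these.

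So you could reasonably conclude that, among this hospital's surgical patients, the condition is associated with younger age and is geographically concentrated, with about twice the odds in that area relative to the model's reference level. Because the terms are fitted together, the regional excess isn't explained simply by younger horses living there. I'd report the age curve and the mapped odds ratios with their intervals, as relative odds, since this sampling doesn't give incidence. It would be a sound basis for investigating what differs in that area, such as grazing, soil, parasite exposure or management.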